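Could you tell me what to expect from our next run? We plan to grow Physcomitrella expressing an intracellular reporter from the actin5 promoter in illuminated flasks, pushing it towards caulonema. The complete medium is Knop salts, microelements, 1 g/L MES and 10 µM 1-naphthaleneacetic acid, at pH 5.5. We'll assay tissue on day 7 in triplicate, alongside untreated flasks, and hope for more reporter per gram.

Whenever someone encourages a cell type in the hope of higher output, I check how they are inducing it. Treatments that give similar shapes can do very different things to a cell's contents. In your system the troublesome inducer is sugar. Glucose or sucrose at 1% promotes caulonema, but for reasons still unknown can wipe out most of the product within two to three weeks.

That loss requires sugar in the medium, and your recipe has none. MES is only a buffer, the moss gets its carbon by photosynthesis, and your inducer is an auxin, which raises actin5-driven product under these conditions.

So expect plenty of caulonema and more reporter per gram than in the untreated flasks. Around fivefold is plausible, although the size may vary with the protein. Run it as written.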